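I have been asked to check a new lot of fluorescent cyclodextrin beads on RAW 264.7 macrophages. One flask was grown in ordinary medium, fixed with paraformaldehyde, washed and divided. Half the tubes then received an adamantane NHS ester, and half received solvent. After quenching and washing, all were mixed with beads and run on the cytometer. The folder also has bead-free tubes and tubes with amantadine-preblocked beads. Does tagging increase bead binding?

Adamantane on macrophages makes me think about activation. Living RAW 264.7 cells fed 400 µM Ac4ManNAda for 48 hours gain CD11b and reach roughly LPS levels of CD86 and F-actin, without making nitric oxide. Soluble adamantanes partly do the same, while ManNAc does not. In that setting I would need tag-only and sugar-only controls before interpreting extra capture.

These cells, however, were fixed before they were divided or met any adamantane. They could not make receptors, build actin or change their appetite in response. Both halves have the same biological history, so the ordinary tagged versus solvent comparison answers the question.

I will first gate on single cells by scatter, excluding free beads and clumps, and apply the same gate to every tube. The bead-free samples will set the fluorescence threshold, which matters because fixation can increase autofluorescence.

Then I will confirm from the bench sheet that the bead-to-cell ratio, incubation time and washes matched. For each tube I will record the percentage of bead-positive cells and the median fluorescence.

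The gain from tagging is the percentage positive in tagged tubes minus the percentage positive in solvent tubes. The solvent tubes account for beads that stick to fixed cells anyway.

After that I will look at the preblocked beads, the usual check on specificity. If the gain depends on the cyclodextrin cavity, they should bring the signal much of the way back to background. A small remainder would be unsurprising, since amantadine binds reversibly.

Finally, I will plot every tube with the mean and spread, noting that these are technical replicates from one flask. If the gain is clear and blockable, I will report that tagging increases binding and that the lot works. No additional cultures are needed.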